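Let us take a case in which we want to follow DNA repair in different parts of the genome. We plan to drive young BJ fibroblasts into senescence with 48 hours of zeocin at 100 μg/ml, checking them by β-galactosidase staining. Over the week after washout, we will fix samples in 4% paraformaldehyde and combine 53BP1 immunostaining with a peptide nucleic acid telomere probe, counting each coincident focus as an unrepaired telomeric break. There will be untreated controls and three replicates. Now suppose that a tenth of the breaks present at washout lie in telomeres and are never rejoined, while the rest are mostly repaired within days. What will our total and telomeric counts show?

A 53BP1 focus at a telomere need not mark a break, because a critically short or uncapped end recruits the same protein. For that to mislead us, such ends would have to be common compared with the broken telomeres. Our cells are young, however, with long telomeres, and they arrest during treatment, so they undergo almost none of the divisions needed to erode their ends. The occasional end that was already unprotected will also appear in our untreated controls. We can therefore subtract that small background and read the excess as persistent telomeric breaks.

Our total count will be high at washout, fall steeply over the first few days, and then level off above the control value. Our telomeric count per nucleus will stay roughly constant throughout the week, since those breaks are never rejoined and the arrested cells do not dilute them by dividing.

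Suppose, for illustration, that we begin with 40 induced foci per nucleus, four of them telomeric. If 90% of the other 36 are repaired, we finish with about eight foci, still including the same four. The telomeric share has risen from a tenth to roughly a half, although no new telomeric damage has occurred, and it will climb further if repair elsewhere is more complete.

We should thus plot absolute counts alongside the percentage, which will show that telomeres come to dominate the remaining damage because the other breaks disappear.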